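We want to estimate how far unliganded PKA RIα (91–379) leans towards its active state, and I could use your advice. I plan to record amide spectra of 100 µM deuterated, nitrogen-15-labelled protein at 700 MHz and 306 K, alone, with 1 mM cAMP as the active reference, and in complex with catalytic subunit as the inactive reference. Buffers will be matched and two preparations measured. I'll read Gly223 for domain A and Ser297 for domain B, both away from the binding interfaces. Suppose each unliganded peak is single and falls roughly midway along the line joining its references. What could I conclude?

Let's draw the two reference peaks and put ours between them. Under fast two-state exchange, its fractional position gives the active population. A single peak lying on the line in both dimensions fits that picture well.

Could each residue be reporting something purely local? It could, but these domains switch through concerted rearrangements, and both reporters are away from direct contacts. A local effect would have to be a large part of the reference separation, and happen to lie along it, to disguise a strong preference as a midpoint. That is unlikely, and other well-resolved peaks in the same spectra offer an easy check.

Could leftover cAMP be pulling us towards the middle? It binds tightly and leaves slowly, so we would expect separate bound and free peaks, which we don't see.

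We can reasonably conclude that each unliganded domain is roughly half active and half inactive, taking the references as the pure states. The equilibrium constant is near one, and the free-energy difference is well within RT, about 0.6 kcal/mol. These are per-domain populations, so they don't tell us whether the two domains switch together or what fraction of molecules has both active.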